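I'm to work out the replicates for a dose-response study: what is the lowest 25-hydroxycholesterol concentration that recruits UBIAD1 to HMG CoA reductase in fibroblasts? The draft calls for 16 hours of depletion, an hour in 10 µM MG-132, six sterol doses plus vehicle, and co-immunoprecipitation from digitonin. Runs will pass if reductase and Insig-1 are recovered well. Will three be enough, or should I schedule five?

Before counting runs, I notice that the whole curve, zero included, sits on top of one pretreatment. When a technical aid changes the living material, repetition only makes the changed value more precise. Plant mitochondria stained with MitoTracker Red can look too long in batch after batch, for reasons nobody has established.

My equivalent of the stain is MG-132. From the little that's known, it reduces bound UBIAD1 while preserving reductase and increasing bound Insig-1. It would help each run pass while weakening the signal I need. Low-dose binding could sink into background, and five runs would agree on a threshold that's too high.

So the first slot goes to an inhibitor-free pilot, with vehicle or 1 µg/ml sterol for 45 minutes, where both partners should rise. Then I'll run the dose series without MG-132, divide background-subtracted UBIAD1 by precipitated reductase, and use the scatter in those ratios to set the replicate number. No dose gets called inactive on the strength of inhibited cells alone.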